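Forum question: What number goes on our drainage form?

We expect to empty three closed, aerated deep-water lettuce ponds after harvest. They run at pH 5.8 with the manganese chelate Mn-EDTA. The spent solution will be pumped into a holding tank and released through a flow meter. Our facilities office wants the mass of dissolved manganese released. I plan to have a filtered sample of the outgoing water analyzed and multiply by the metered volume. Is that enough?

Your form asks for dissolved manganese in the outgoing water, and that is exactly what you will be sampling. Your calculation is right.

Manganese figures from ponds like yours become misleading when someone treats everything lost from solution as plant uptake. In closed, aerated deep-water lettuce, around half the supply is recovered in neither the crop nor the remaining solution, so that reasoning credits the plants with about twice their measured content. You are making no claim about the plants. Whatever explains the missing portion, the dissolved concentration at the outlet still tells you how much leaves in dissolved form.

Follow the ordinary procedure:

1. Get bottles, filters and preservation instructions for dissolved metals from the laboratory doing the analysis.
2. Mix the holding tank so that the sample represents the batch, and note the starting meter reading.
3. Collect the sample as the water is released. Filter it promptly, normally through a 0.45 µm membrane, and then preserve it with acid as instructed. Filtering comes first because the requested quantity is the dissolved fraction.
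4. Read the meter again and subtract to find the liters released.
5. Multiply concentration in mg/L by volume in liters to get milligrams. If the result were 0.04 mg/L and you released 3,000 L, the answer would be 120 mg.
6. If the ponds go out as separate batches, do this for each batch and add the masses.
7. If the laboratory reports a value below its reporting limit, multiply that limit by the volume and state that the mass is less than this amount.

You have no need to analyze lettuce or adjust for the amount originally fed. Enter concentration times volume on the form and submit it.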